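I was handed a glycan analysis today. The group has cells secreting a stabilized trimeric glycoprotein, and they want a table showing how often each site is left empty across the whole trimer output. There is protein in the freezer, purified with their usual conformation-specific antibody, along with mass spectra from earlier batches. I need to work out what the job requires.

My first thought is to reuse the spectra, but they describe whatever the antibody chose. That would suit a question about the purified product, whereas mine covers every secreted trimer. Could I keep just the sites remote from the epitope? No, because selection acts on whole molecules. A remote site that looks a tenth empty could really be about a third empty, however well the batches agree.

So I need a tagged construct and at least two separate productions. I'll put half of each over the antibody and half over tag resin. The tag eluate then needs size exclusion to remove monomers and dimers, plus a native gel, which won't prove folding.

After identical processing, I'll calculate occupancy as glycosylated/(glycosylated + unglycosylated) signal, with vacancy as the remainder. I'll weigh route differences against production scatter one site at a time. The tag values go in the table, marked with their route.

I can't simply adjust the old numbers. Little is known about how this bias varies between proteins, and my split harvests will show what happens with ours.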